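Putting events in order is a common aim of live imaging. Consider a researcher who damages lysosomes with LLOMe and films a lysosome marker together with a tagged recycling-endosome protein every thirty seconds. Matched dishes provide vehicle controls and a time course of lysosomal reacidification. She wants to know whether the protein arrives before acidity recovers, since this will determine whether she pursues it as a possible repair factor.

An arrival time depends on what counts as arriving. Endosomes may gather alongside lysosomes while contributing almost nothing to the lysosomal mask. An overlap curve would then rise late or never, wrongly placing recruitment after recovery. A curve normalized to a surrounding annulus may even dip as the protein arrives, because the endosomes brighten its denominator.

Before fitting any kinetics, examine intensity profiles across lysosomes in early, middle and late frames of each treatment. If the peaks always coincide, use overlap. If they are displaced, segment the protein puncta throughout every movie and measure their distances to the nearest lysosome edge. Calculate the fraction within a cutoff fixed on separate pilot controls. Subtract the fraction obtained after repeatedly repositioning the puncta at random within the same region, doing this for each frame because lysosomes swell and cluster.

Find when this excess reaches half its maximum rise, and compare that time with the half-time of reacidification across independent experiments. Check that the order survives reasonable changes in threshold. Early accumulation nearby is compatible with a repair role, but establishes neither fusion nor function.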